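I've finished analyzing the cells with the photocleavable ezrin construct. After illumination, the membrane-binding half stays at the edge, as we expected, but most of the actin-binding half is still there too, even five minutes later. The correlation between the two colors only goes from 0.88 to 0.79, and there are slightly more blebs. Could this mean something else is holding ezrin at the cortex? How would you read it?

It could, but the likeliest thing holding that half is actin itself. Ezrin's C-terminal fragment still binds F-actin, and the cortex lies too close to the membrane for a confocal to resolve them. Both colors can therefore stay at the edge after the link is broken, making correlation a poor measure of cleavage.

The other main possibility is incomplete cleavage or separation. If this is PhoCl, only a fraction of molecules come apart, that takes minutes, and you can't count on tension to speed it up. The extra blebs fit weakened attachment, but violet light also causes blebbing, and bleaching alone can lower the correlation.

Look first at fresh blebs in your existing movies, since they initially lack cortex. If the halves have separated, the membrane half should travel outward without the actin half. Both colors on an expanding bleb, at their usual ratio, suggest intact protein. Measure before retraction, when actin returns.

Next, illuminate whole dishes at several doses and blot for fragments. That measures cleavage, while FRAP before and after illumination can show whether the halves now move independently. Score blebs per cell per minute against an identically illuminated, noncleavable control. If separation is poor, try joining the halves through AsLOV2(V416L) and Zdk2, which bear load in darkness and release under weak 458 nm pulses. The pair may not suit ezrin, so check function in the dark first.

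If separation is good but the phenotype stays weak, endogenous ezrin, radixin and moesin are probably carrying the load, so deplete them. I'd only pursue another anchor if the cleaved fragment stays after latrunculin has removed the local actin.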